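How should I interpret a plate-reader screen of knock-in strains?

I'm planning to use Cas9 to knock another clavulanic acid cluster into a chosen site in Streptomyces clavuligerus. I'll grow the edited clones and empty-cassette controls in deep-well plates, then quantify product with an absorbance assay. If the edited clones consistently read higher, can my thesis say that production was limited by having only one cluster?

Each reading from an edited clone reflects two simultaneous changes: an added copy and a new chromosomal setting for it. An empty cassette cannot separate them. Relocation alone can raise a Streptomyces titer, though labs disagree in their findings, so test yours.

Delete the native counterpart of everything you insert, confirm that production stops, and make the same knock-in. Verify one copy at that site by qPCR and junction PCR, then assay several independent clones per genotype.

If these relocated clones match your improved two-copy clones, write that one relocated copy suffices. If they are intermediate, both changes appear to contribute. If they match the empty-cassette controls, credit dosage.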